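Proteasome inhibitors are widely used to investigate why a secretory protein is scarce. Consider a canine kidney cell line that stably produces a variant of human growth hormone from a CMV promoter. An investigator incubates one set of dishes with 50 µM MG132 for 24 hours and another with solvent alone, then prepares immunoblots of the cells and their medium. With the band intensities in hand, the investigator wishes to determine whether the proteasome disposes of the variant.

Such intensities arise from a balance of production and removal. At steady state, cellular protein approximates P = t × m / (d + s), where m is transcript abundance and t, d and s are rate constants for translation, degradation and secretion. Expecting accumulation assumes that the inhibitor changes only d. Yet prolonged, high-dose MG132 can reduce m even under a constitutive heterologous promoter, and protein can then fall severalfold in cells and medium alike. For illustration, if degradation accounts for a fifth of removal, abolishing it raises P by only a quarter, a gain that halving the mRNA more than erases.

A sound experiment therefore establishes synthesis first.

1. Survey doses and times, such as 1–10 µM over 2–8 hours, against solvent. Adopt the mildest that causes polyubiquitin accumulation with viability and transgene mRNA preserved. Increase assay sensitivity before prolonging exposure.
2. Determine mRNA in each blotted condition as 2^(−ΔΔCt), where ΔΔCt compares reference-normalised Ct values in treated and control cells. DNase and reactions omitting reverse transcriptase guard against construct DNA. References must remain stable at equal RNA input.
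3. Account for protein in lysate, medium and insoluble material to detect redistribution.
4. Examine the two fold changes together. A joint decline neither demonstrates nor excludes proteasomal degradation, and calls for a brief chase to measure turnover.
5. Express an unrelated reporter from the same vector. Loss of its transcript suggests a promoter-level or global cause. Proposed NF-κB involvement requires examination of IκBα and nuclear p65, since NF-κB mRNA does not measure activity.
6. Repeat with the more selective epoxomicin. Delayed loss with both compounds in living cells supports proteasomal degradation.

The reversal has limited documentation, which does not separate promoter suppression, general transcriptional disruption, faster mRNA decay or toxicity. Mild treatment can still yield accumulation, and some systems increase CMV expression, so the response must be measured in each line.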